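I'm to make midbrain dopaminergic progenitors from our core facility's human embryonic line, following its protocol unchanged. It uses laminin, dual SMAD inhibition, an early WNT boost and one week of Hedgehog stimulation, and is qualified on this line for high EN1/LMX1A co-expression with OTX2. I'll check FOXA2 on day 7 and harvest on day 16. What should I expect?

A signal ends just as an early marker appears, and early markers can promise more than later steps deliver. In Hydra, gadolinium multiplies the cups that engulf fluid without detectably adding filled vesicles. The equivalent here would be abundant FOXA2 concealing low EN1 after early purmorphamine withdrawal.

For that to mislead me, the short schedule would have to leave midbrain identity unfinished. But protocols with an early WNT boost can induce EN1 with shorter Hedgehog exposure, and this one is qualified by EN1 co-expression in the very line I'm using. Its timing doesn't rest on FOXA2, and extension would have little room to help.

I expect widespread FOXA2 followed by a high EN1/LMX1A fraction. I'll stop Hedgehog stimulation after the specified week and harvest on day 16 as written.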